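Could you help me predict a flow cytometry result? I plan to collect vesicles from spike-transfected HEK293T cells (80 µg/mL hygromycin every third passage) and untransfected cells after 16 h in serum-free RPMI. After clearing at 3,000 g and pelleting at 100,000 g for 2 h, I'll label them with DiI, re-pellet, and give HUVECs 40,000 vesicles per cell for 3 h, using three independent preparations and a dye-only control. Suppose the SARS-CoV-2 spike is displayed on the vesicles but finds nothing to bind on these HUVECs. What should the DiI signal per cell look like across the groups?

DiI labelling was developed on cells, which offer plenty of membrane and pellet at speeds that leave most unused dye behind. Your vesicles have the membrane but lack that easy separation, because DiI aggregates can also pellet at 100,000 g and be taken up. To obscure the comparison, aggregates would have to supply much of the fluorescence. Your dye-only control, taken through the same spin, gives a reasonable estimate of that contribution.

Comparing fluorescence at equal particle numbers also assumes similar dye per particle, and transfection and selection could shift vesicle size or surface composition. Dye load scales roughly with area, so a 10% increase in diameter adds about 20% to the signal, while doubling it requires about 40%. With the same parental line, collection conditions and spins, a modest shift is more likely than a large one. Your size distributions and fluorescence per particle would matter if a difference appeared, but there is no good reason to predict one.

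Having nothing for spike to bind does not prevent uptake. HUVECs take up ordinary HEK293T vesicles through lipid recognition, adhesion proteins and general endocytosis, and both preparations retain those routes. Spike would need to coat the vesicles very densely to block them. At 40,000 vesicles per cell for 3 h, this baseline should be readily detectable, although flow will count surface-bound as well as internalised vesicles.

I would expect both vesicle groups to shift clearly upward, with broadly overlapping histograms and about the same median DiI signal per cell. Dye-only cells should sit much lower, at or somewhat above autofluorescence. Any gap between spike and control vesicles should be comparable to the variation among your preparations.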